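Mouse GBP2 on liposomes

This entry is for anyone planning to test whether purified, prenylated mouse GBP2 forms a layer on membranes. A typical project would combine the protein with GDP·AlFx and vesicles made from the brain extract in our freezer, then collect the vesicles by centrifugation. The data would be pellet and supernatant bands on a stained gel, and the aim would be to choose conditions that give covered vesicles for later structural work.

Look at the products before interpreting a pellet. Farnesylated human GBP1 coats Avanti porcine brain polar lipid (BPL) but mostly forms free polymers beside Sigma bovine Folch fraction I, and those polymers pellet without any membrane. Findings on this preference differ from lab to lab, and it is not established for mouse GBP2, so make the following comparison with our stocks.

1. Extrude BPL and your intended extract separately to 100 nm. BPL is the starting choice because it supports stable human GBP1 coats.
2. Prepare three tubes of 10 µM protein in magnesium-containing buffer. Give one 0.5 mg/ml BPL, one 0.5 mg/ml of your extract, and one no liposomes. The last reveals what the protein builds alone.
3. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and wait 10–15 minutes at room temperature. These mimic the transition state of GTP hydrolysis and promote assembly.
4. Dilute tenfold and examine by negative-stain electron microscopy, which shows where the protein sits.
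5. Look for a fringe tracing the vesicle edge. As a guide, human GBP1 coats are roughly 30 nm thick, while its free polymers are roughly 60 nm discs or stacks of discs.
6. Spin some of the undiluted, activated lipid-free sample. If GBP2 stays soluble, you can use co-sedimentation for later binding measurements, reserving imaging for coat continuity.
7. If neither lipid carries a coat, consult the lipid-free grid. Polymers there show that the protein can assemble, so try fresh lipids. If there are none, check prenylation and activation.
8. If your extract carries a coat, use it for the structural work. If only BPL does, move the project to BPL.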